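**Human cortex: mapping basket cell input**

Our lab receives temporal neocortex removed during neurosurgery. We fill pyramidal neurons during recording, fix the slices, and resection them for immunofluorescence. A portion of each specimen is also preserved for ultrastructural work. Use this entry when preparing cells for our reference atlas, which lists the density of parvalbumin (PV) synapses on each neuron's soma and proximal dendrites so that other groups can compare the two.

1. **Stain for PV, VGAT and GABA-A receptor α1, and never make gephyrin a condition of acceptance.** This choice matters most. In mouse neocortex, expect a gephyrin requirement to lose as much as a third of somatic PV synapses but only around a tenth of dendritic ones, making the soma look less innervated than it is. The mouse evidence is sparse and may not transfer to humans, so step 6 tests our own material.

2. **Apply one definition everywhere.** The PV bouton must touch the fill, contain VGAT, and appose a receptor punctum on that neuron's surface. Initially allow up to 0.15 µm between edges in 3D. Proximity alone would include terminals that synapse on adjacent cells.

3. **Derive size and intensity limits from background, then vary them.** A finding should survive reasonable settings. Mask lipofuscin, since its autofluorescence can resemble puncta.

4. **Enter any gephyrin staining as an annotation.** Filtering on it can favor large boutons as well as dendrites. Write "undetected" for negative sites, because a little protein may still be present.

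5. **Offset the receptor channel and score again.** This estimates how many matches crowding alone produces in each compartment.

6. **Measure misses on somata and dendrites separately.** Identify a subset of PV synapses by correlative electron microscopy, without consulting the postsynaptic stain, then determine what proportion passes step 2. A pooled rate would hide unequal losses. The α1 stain is not guaranteed to find everything, so consider γ2 if subunit composition varies.

7. **Correct each compartment with its own values.** Calculate (accepted contacts − chance matches)/proportion detected, then divide by membrane area. Do not substitute mouse rates, because coverage can differ even between cells in one tissue.

8. **Deposit both total and receptor-confirmed contacts for every cell and compartment.** Atlas users can then see whether a difference between soma and dendrites might depend on the marker.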